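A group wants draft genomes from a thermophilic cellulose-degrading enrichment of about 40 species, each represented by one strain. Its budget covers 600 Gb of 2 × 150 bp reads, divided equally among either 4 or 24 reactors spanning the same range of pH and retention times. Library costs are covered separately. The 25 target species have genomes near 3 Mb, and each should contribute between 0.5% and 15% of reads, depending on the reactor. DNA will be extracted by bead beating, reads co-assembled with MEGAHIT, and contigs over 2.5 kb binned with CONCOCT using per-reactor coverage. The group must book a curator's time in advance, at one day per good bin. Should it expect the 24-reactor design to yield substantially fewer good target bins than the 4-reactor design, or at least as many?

Spreading fixed sequencing over more reactors gives me more coverage measurements per contig, but makes each noisier. I need to know whether 24 is far enough for noise to win. Each reactor would get 25 Gb, so a 3 Mb target at 0.5% receives about 42-fold coverage, against 250-fold with four reactors. Even a 2.5 kb contig then collects roughly 350 read pairs, for counting noise near 5%. That is small beside abundances that can vary up to thirtyfold.

Could assembly suffer? MEGAHIT sees the pooled 600 Gb either way, giving every target at least 1,000-fold coverage. Such depth can burden the graph with sequencing errors, but both designs share that burden. More reactors could introduce more strain variants and fragment the assembly, except that each species here is a single strain.

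Next I wonder whether extra dimensions could hurt CONCOCT. With very few contigs per genome, clusters would be poorly estimated, but the usual cutting into 10 kb pieces gives around 300 per target, and CONCOCT reduces the dimensions before clustering. Growth differences could create coverage gradients from replication origin to terminus and risk splitting a genome. However, both designs span the same retention times, and those smooth gradients should generally be small relative to differences between species.

Might the additional reactors simply be redundant? With only pH and retention time varying, I would not count on 24 independent signals. Yet redundancy at this depth mostly limits the gain. With four reactors, some of the 40 species could easily have similar profiles, and intermediate conditions offer more chances to separate them.

I would expect at least as many good target bins from 24 reactors, and possibly more, with fairly high confidence. I would choose that design and book the curator for up to 25 days for the targets.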